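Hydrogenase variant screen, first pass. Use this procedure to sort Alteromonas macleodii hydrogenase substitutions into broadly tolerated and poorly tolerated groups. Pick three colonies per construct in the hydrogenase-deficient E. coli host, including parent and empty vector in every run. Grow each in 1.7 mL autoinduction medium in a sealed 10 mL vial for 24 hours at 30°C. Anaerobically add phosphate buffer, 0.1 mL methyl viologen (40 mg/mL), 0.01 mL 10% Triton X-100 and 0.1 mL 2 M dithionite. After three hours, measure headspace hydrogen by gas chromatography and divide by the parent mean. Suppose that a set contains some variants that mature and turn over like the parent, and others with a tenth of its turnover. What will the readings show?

I'm reading a single endpoint at three hours, so my first worry is whether the parent could hit a ceiling and let slow variants catch up. The dithionite amounts to 200 µmol, enough in principle for about 200 µmol of hydrogen. Methyl viologen is only about 16 µmol, but dithionite keeps re-reducing it. For this nickel-iron enzyme expressed in E. coli, I'd expect modest activity, very roughly 1 to 10 nmol per minute per milligram of cell protein. With a milligram or two of protein, that gives a few tenths of a micromole to a few micromoles over three hours. This is a small percentage of the reductant at most, and around 1% or less of an 8 mL headspace. Exhaustion, acidification from hydrogen production and back-reaction would need much greater conversion to erase a tenfold difference.

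I also wonder about using whole cultures without correcting for protein. A variant might grow less well or be less accessible to viologen. But these are substitutions in the same construct and host, grown for 24 hours in the same medium, and Triton permeabilizes them all alike. I'd expect differences of tens of percent, whereas confusing the groups would take a severalfold difference. That could blur borderline variants, but hardly these two classes.

Could background hide the weak ones? The host lacks its own hydrogenases, the empty vector measures whatever remains, and a tenth of the expected parent signal should still be within reach of gas chromatography.

So I expect the parent-like variants to read near 1 and the slow variants near 0.1, with some scatter and the empty vector near zero. The procedure should sort them cleanly into broadly tolerated and poorly tolerated groups, and it is suitable as written for a first pass.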